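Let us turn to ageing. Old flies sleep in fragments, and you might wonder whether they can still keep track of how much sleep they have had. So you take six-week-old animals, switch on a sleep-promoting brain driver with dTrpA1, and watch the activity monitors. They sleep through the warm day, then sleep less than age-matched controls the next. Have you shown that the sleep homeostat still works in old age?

Not yet, because one driver can contain two causes. Brain cells might induce sleep while ventral nerve cord cells produce the later wakefulness. Your controls locate neither.

So age siblings with and without tsh-Gal80, and verify by imaging that it clears the cord while sparing your target. Take baseline changes, subtract the matched controls' changes, and test Gal80's influence on each day separately. If the sleep stays just as strong but the wakefulness goes, that was no evidence of a homeostat. This split is only thinly documented, which is why you check it in your old flies.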